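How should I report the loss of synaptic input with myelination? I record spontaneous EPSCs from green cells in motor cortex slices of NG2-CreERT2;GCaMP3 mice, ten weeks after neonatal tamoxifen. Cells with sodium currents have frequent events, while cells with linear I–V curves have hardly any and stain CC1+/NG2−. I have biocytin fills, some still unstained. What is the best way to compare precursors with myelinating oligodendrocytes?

Your two groups arise from what you can see at the rig. Native GCaMP3 dims as oligodendrocytes mature, so you mostly patch precursors and cells that have begun differentiating. The latter already have linear curves and are CC1+/NG2−. Your quiet cells are therefore probably premyelinating and negative for myelin basic protein (MBP), despite the ten weeks.

That changes the conclusion, because input would be falling during differentiation, before sheaths form.

To settle it, stain your spare fills for MBP, using 1% Triton and four nights in primary antibody. Examine confocal planes about 0.3 µm apart, since projections superimpose nearby myelin on branches. Trust a negative only where neighboring myelin stains at that depth, and call a cell myelinating only if its processes continue into MBP+ sheaths.

Then compare event frequencies, accounting for animal, between precursors and "differentiating (putatively premyelinating) oligodendrocytes," and state that you selected by live fluorescence.

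The dimming has only been described qualitatively, so check whether anti-GFP uncovers myelinating cells in fixed sections. Recording that stage calls for a reporter verified to stay bright in it.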